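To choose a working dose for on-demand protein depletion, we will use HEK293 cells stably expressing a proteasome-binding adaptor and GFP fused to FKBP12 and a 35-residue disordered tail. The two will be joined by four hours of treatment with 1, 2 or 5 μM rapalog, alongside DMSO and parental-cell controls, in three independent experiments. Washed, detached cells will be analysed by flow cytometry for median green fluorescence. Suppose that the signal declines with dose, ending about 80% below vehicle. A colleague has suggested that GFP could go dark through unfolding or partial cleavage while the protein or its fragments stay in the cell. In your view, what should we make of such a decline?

Let's draw what has to happen for a GFP molecule to go dark here. The rapalog brings the target to the proteasome, which grips the disordered tail and pulls the chain through its motor. GFP does lose fluorescence when it unfolds, slightly before it is digested, so our colleague is right that the two events are distinct. But the motor feeds directly into the proteolytic chamber, and unfolded GFP that escaped could often refold around its existing chromophore. To explain much of an 80% drop, we would need a large fraction of the target to remain unfolded for hours, and nothing in this design favours that.

What about partial cleavage? Proteasomes can stall at tough domains and release fragments, and GFP is a tough domain. However, the fragment we would expect is the folded barrel that resisted unfolding, and that still glows. Even a nick in a surface loop usually leaves it fluorescent. Incomplete processing would therefore tend to make us underestimate loss of the full-length fusion.

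We should also ask whether the rapalog could lower synthesis through residual mTOR inhibition. GFP is normally long-lived, so even a complete translation block would remove only a modest fraction in four hours. Unless the tail makes this fusion very unstable by itself, that falls far short of 80%.

So we should read the decline as real, dose-dependent depletion of the target, by about 80% at the top dose once parental autofluorescence is subtracted. An anti-GFP blot or a proteasome inhibitor control would add confirmation, but the dose choice need not wait for either. We take the lowest concentration that gives essentially the full effect, which means 5 μM if the signal is still clearly falling between 2 and 5 μM.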